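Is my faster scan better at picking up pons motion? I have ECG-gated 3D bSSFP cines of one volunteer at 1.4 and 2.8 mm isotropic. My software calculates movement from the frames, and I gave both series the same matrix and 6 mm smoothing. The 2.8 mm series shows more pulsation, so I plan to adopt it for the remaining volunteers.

Calling that better sensitivity could mean reporting bias as pulsation. If your software uses phase-based optical flow, voxels above roughly 1.8 mm can inflate displacement despite matched matrix and smoothing. It works from intensity changes, so mixing pons with surrounding fluid may add false movement instead of averaging movement down. The mechanism is unconfirmed, and no correction factor is established.

Keep everyone at 1.4 mm. To investigate, repeat both acquisitions, compare their gap with scan-rescan variability, and check amplitudes against DENSE or time-integrated phase-contrast velocity. Meanwhile, leave the coarse series out of pooled results.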